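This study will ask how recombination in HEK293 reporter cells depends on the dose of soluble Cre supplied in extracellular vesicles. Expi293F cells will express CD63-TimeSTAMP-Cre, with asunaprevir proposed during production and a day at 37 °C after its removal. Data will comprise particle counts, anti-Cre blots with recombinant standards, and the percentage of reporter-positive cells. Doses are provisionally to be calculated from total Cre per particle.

Produce the dosing vesicles without asunaprevir, from transfection through purification. Drug-treated cultures yield vesicles whose Cre stays almost wholly anchored after washing and warming, so the proposed series would contain next to no soluble Cre at any dose.

Calculate doses from the free band alone, because drug-free vesicles also retain some fusion. Read the mass of free Cre against the standards and divide by the particles loaded in that lane. The dose per well equals that value multiplied by the particles added. Omit the day at 37 °C, as the cleaved fraction does not rise after isolation.

Analyze delivery as a separate outcome, since it has not been established for TimeSTAMP vesicles. Plot reporter-positive cells against free Cre dose, using Cre-free vesicles to define background. If recombination exceeds background, fit the dose response from those wells. If it does not, first try repeating the series with about 50 µM chloroquine, which makes recombination detectable with intein-loaded Cre vesicles. Include a chloroquine-only control, and report any resulting curve as chloroquine-assisted delivery.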